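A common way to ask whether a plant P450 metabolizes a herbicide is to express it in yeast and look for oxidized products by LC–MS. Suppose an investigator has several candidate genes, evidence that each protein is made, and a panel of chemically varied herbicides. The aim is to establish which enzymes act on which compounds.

The assay must be chosen substrate by substrate, since either format can overlook activity. Nicosulfuron can yield product in microsomes but none detectable in culture medium, whereas pinoxaden and clodinafop can show the reverse. Begin nicosulfuron work with microsomes and NADPH. Wherever possible, validate each format with an enzyme known to oxidize the same herbicide, and report negatives from validated formats as below detection. Where microsomes are unvalidated, follow a negative with 24-hour whole-cell feeding beside an empty-vector control, even when expression is confirmed.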